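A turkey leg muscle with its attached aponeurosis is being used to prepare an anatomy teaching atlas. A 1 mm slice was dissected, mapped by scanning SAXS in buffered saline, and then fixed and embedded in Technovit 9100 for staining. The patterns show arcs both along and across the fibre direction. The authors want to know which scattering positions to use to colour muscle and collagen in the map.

A spacing d scatters at q = 2π/d. Hexagonally packed myofilaments with d(1,0) near 37 nm therefore give equatorial peaks near 0.17 nm⁻¹ and, √3 times further out, 0.30 nm⁻¹. Collagen's 67 nm repeat gives meridional orders at 2πn/67, with the fifth and sixth near 0.47 and 0.56 nm⁻¹.

Technovit embedding can shrink the lattice about 30%, multiplying q by roughly 1.4, and erase collagen's peaks. Here, scanning preceded embedding, so neither change applies. Refine the native positions on summed profiles, fit each pixel, and colour by peak area.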